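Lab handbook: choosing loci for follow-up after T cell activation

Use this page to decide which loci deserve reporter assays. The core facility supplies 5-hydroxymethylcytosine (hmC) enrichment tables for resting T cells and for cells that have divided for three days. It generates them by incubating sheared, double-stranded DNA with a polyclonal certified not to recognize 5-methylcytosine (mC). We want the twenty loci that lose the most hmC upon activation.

1. Hold off ranking the tables. Replication can turn an hmC/mC CpG into hmC/C while keeping the original hmC. An antibody may bind the first well and the second hardly at all, exaggerating the apparent loss.
2. Test the facility's lot, since this behaviour is documented for just one polyclonal on synthetic probes. Its certificate cannot help, because an antibody that ignores mC/mC may still favour hmC opposite mC. Prepare labelled duplexes differing only at one CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Use excess unlabelled strand so that leftover single strands cannot mimic binding.
3. Titrate antibody in a native gel shift and compute shifted/(shifted + free). Concentrate on hmC/mC versus hmC/C. Each contains one hmC, so a gap without mC/mC binding implicates the partner.
4. If there is a gap, or you cannot test, repeat the precipitation on denatured DNA with an IgG control. Separating the strands removes this bias, whereas extra antibody may not.
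5. Choose the twenty loci from the repeated data, where changing partners cannot masquerade as hmC loss.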